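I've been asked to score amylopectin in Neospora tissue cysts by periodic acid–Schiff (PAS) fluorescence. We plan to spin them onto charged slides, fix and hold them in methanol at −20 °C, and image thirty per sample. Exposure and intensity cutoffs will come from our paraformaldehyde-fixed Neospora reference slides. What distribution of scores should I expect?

The scale will be set on specimens preserved one way and applied to specimens preserved another. Brightness can depend on handling as well as content, and a fixed cutoff reports either as a change in amount.

Here the reference slides set the scale, and methanol is the change. In Toxoplasma cysts, methanol fixation and storage weaken PAS fluorescence for unknown reasons, although relative trends survive. For Neospora I can only suspect the same. If it holds, my scores will crowd into the low bins, and I'll call well-stocked cysts depleted.

Amylopectin is insoluble in water, so I don't need alcohol to retain it. I'll split one preparation between the two treatments and stain the halves together, which should reveal any dimming. The real samples will get 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, then wait in PBS at 4 °C alongside identically treated references.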